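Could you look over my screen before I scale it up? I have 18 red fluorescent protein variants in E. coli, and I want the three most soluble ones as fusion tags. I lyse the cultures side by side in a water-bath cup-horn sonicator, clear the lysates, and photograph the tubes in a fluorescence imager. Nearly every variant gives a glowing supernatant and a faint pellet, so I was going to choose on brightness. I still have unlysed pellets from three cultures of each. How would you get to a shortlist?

Take sonication out of the screen, and rank the variants by how well they extract in mild detergent. A fluorescent protein can be bright while aggregated. Ultrasound, whether from a bath or a probe, can carry that material into the supernatant, probably as fragments too small to pellet. For now, label your images "extractable by sonication, solubility undetermined."

1. Weigh pellets matched for growth temperature, maturation time and freezing history. Include mEGFP, an empty vector and, if possible, a known aggregator.
2. Add 4 mL of B-PER per gram of wet cells, and vortex gently until uniform, avoiding bubbles.
3. Rock for 15 minutes at room temperature. If any lysate is too viscous, give all of them nuclease.
4. Set aside some total lysate, and spin the remainder at more than 20,000 × g for 10 minutes.
5. Remove the supernatant, and resuspend the pellet in B-PER to the same volume.
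6. Measure supernatant (S) and pellet (P) fluorescence, subtracting the empty-vector background and diluting into your imager's linear range. Confirm that S + P roughly equals the total.
7. Rank by S/(S + P), calling any gap smaller than the spread among replicate cultures a tie.
8. Run the fractions on SDS-PAGE to catch dark, misfolded protein.

If mEGFP extracts poorly, unbroken cells are probably brightening the pellets, so add a freeze-thaw cycle for every sample.

This advice comes from bench experience, the size of the bias is unknown, and results in other labs are mixed. Check it by splitting a few cultures between your sonicator and B-PER. If mEGFP extracts fully both ways but a variant needs ultrasound, suspect aggregation.

Good extraction does not prove that a protein is monomeric. Take your finalists through size-exclusion chromatography, ideally with light scattering, and then test them in mammalian cells with the organized smooth endoplasmic reticulum assay and trial fusions.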